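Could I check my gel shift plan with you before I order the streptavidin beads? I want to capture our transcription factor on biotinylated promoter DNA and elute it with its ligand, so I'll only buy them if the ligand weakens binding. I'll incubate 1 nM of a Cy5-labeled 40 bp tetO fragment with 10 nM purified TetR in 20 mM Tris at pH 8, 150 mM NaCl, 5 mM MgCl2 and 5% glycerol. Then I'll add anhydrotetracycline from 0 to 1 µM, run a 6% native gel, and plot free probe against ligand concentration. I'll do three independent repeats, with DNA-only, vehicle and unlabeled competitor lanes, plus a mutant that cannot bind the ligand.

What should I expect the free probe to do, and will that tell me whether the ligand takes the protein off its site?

With 10 nM TetR and 1 nM operator, you should begin with most of the probe shifted. TetR binds tetO tightly enough that this excess ought to occupy nearly all of it, even if some of your protein is inactive. At the same time, 10 nM is far too little for much nonspecific binding to a 40 bp fragment in 150 mM salt, so the protein is unlikely to stay on the probe once it loses its preference for the operator.

Anhydrotetracycline binds TetR as a magnesium complex and moves the DNA-binding heads out of the arrangement that fits tetO. Your 5 mM magnesium is ample for that. You have 10 to 20 nM ligand sites, depending on whether you counted monomers or dimers, so 1 µM is at least a fiftyfold excess. I expect free probe to rise as the ligand reaches roughly the protein concentration, then level off near the DNA-only lane by a few tens of nanomolar. The rise may lag and then be steep, because spare TetR soaks up the first ligand added. Its midpoint will mostly reflect how much protein you have, so it won't be a binding constant, but you don't need one to make this purchase.

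Could free probe rise for the wrong reason? Your vehicle lane covers the solvent, and the competitor lane checks that the shift can be competed away. The mutant is the most telling control, because a ligand that disturbed the DNA or the gel generally should release that protein too. Anhydrotetracycline absorbs at much shorter wavelengths than Cy5, so it should not distort your signal. Complexes can also fall apart during a run, but a stable shift without ligand, and with the mutant at full ligand, would make a general gel problem an unconvincing explanation.

You are also adding the ligand to a complex that has already formed, which is just what you will ask it to do on the beads. So yes, if free probe returns with wild-type TetR while the mutant stays bound, you can conclude that the ligand takes the protein off its site. I am very confident that is what you will see. Run it as planned, and order the beads when it does.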